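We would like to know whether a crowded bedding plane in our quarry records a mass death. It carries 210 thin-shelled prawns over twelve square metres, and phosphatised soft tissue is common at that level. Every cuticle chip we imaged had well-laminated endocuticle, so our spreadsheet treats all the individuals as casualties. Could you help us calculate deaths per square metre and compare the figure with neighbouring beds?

The usual shortcut equates laminated endocuticle with a corpse, but it was derived from lobsters, and thin prawn moults can be equally well laminated. Your casualties could include many shells whose owners swam away. The evidence is too sparse to supply a correction factor, so reclassify the individuals, then see where your chips fall.

For each bed separately, establish that comparable prawns normally preserve muscle. Look for it with visible and 365 nm illumination. Where none shows, take several spectra through a 410 nm long-pass filter, each covering about one square millimetre. Scale them to their maxima and compare with local muscle and cuticle, as both luminesce.

Count prawns with muscle as carcasses, and well-exposed, demonstrably empty ones as moults. Loss of the carapace alone supports moulting, given calm water and prompt covering. Keep the rest unassigned.

Divide carcasses by area for minimum carcass density, then add the unassigned specimens to the count for an upper bound. Exclude beds that seldom preserve muscle from the comparison, because poor preservation would masquerade as low mortality.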